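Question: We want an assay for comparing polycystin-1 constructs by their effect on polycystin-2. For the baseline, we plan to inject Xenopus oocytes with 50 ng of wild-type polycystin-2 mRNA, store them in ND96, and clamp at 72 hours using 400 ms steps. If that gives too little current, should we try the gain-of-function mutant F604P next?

Best answer: You would be abandoning something after a single test, timed for faster performers. At an early enough reading, low speed and total failure give the same result. Enzymologists meet this when an inhibitor that needs hours to become permanent is diluted early and declared reversible, probably because its bond has yet to form.

Your 72-hour recording would likewise declare a functional channel dead. Wild-type polycystin-2 alone is undetectable at days 3–5 even with 90 ng, but measurable at day 7. Slow arrival at the surface could explain that, though it hasn't been shown.

F604P is especially risky for your purpose. Polycystin-1 with an immunoglobulin kappa signal peptide roughly doubles wild-type current, yet lowers the mutant's inward current, so you could get the sign of an effect wrong.

Use 90 ng of wild type, inject spares, and record after seven days in buffered 100 mM NaCl without added calcium. Before comparing constructs, confirm that your baseline exceeds week-old water controls and is suppressed by dominant-negative D643K at 1:1.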